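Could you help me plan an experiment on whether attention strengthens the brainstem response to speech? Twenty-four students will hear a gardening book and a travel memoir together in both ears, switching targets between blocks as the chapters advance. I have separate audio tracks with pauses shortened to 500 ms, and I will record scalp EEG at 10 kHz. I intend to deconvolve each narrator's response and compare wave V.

Change the schedule first. Present every passage once attended and once ignored, in counterbalanced order. Balancing narrators is insufficient, because different chapters can evoke different responses.

Next, deal with the pauses. Even at 500 ms they evoke attention-dependent cortical responses, which deconvolution smears across zero lag into an apparent brainstem effect.

1. Filter causally at 30–2000 Hz with a first-order Butterworth, epoch, and correct clock drift.
2. Zero the EEG during silences over 490 ms in either track, even while the other narrator speaks. Preserve timing and use this EEG for both responses.
3. Make regressors by summing modeled auditory nerve rates across characteristic frequencies and resampling to 10 kHz.
4. Compute IFFT[Σ b·conj(X)·Y / mean(|X|²)] across each condition's trials. X and Y are regressor and masked EEG spectra, and b is inverse EEG variance, normalized to sum to one. Shift the result later by the model's latency.

The shift is sparsely documented, so check that your negative-lag baselines agree before comparing the 4–9 ms maxima. Confirm attention through an enhanced cortical negativity near 100 ms, and assess any null with Bayes factors.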